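Aminooxyacetate is meant to reveal how much hydrogen sulfide bacteria make through one enzyme. Adding it can instead increase the gas, probably because it also inhibits related enzymes that consume sulfide while other producers keep working.

Bafilomycin is meant to stop lysosomes digesting proteins, so that cargo collects there. With long treatment, a protein can collect in the Golgi instead, probably because the same acidifying pump is blocked there too. In both cases, the readout seems to include a second affected process.

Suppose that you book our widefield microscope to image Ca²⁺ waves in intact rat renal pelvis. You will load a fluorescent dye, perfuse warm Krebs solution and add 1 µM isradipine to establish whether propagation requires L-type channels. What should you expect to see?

Your conclusion likewise rests on one compound doing one thing. Isradipine also inhibits T-type channels, relatives of its target. Unlike sulfide consumers, these probably promote your signal, so we would suspect strong suppression that overstates the L-type role. Rat tissue needs its own check.

In mouse pelvis, 1 µM isradipine eliminates detectable waves, whereas 1 µM nicardipine spares their frequency and spread. T-type block may contribute to the first result, and the relatively resistant L-type channel Cav1.3 may explain the second. Please book separate preparations for both dihydropyridines, the selective T-type blocker TTA-A2 and vehicle. Cover 1 nM to 10 µM in tenfold steps, and look for submicromolar suppression by both dihydropyridines before claiming L-type dependence.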